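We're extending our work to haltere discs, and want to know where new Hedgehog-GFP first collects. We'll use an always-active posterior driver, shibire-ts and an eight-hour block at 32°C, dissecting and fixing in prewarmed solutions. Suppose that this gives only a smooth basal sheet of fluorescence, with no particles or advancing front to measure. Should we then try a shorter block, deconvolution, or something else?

One would ordinarily suspect that the block had lapsed during dissection, but your warm solutions guard against that. Look instead at the order of events: the supply runs long before the observation begins. In any such experiment, newcomers enter a field already occupied by identical molecules. Stopping removal doesn't erase the earlier ones, and their rearrangement or sheer quantity can determine what you see.

Your halteres will have a gradient before they reach 32°C. A shorter block would leave that in place, and deconvolution cannot tell a molecule's age. Either might yield a neater basal sheet, which you could wrongly report as the first destination of new Hedgehog.

I would change when expression starts. In the wing disc, constitutive Hedgehog coats basal membranes after the block, probably because of redistributed older protein or a greater dose. When it is induced together with the block, it appears as apically biased puncta, and the coating is absent. The steady-state pattern is thus a poor guide to new protein there. I suspect the same of halteres, but that needs a direct comparison.

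Cross in Gal80ts, supply wild-type Dynamin and a marker in the producing cells, and move larvae from 18°C to 32°C for eight hours. Run constitutive, uninduced and unblocked discs beside them, and section every 0.5 µm or so through the epithelium and lumen. If halteres behave like wings, the sheet should give way to countable puncta. If it persists, check first for leaky expression before the shift.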